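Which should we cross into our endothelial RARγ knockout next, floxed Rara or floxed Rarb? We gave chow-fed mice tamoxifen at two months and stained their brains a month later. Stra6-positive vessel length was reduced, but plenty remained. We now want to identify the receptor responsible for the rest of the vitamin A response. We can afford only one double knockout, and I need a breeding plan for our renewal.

The usual move is to assign residual staining to a related receptor and start crossing, but that assumes the staining reflects new induction. Your mice made Stra6 on chow long before tamoxifen, and expression can outlast deletion by many weeks. There may be no second receptor to find.

Make the cross conditional on one experiment with your present line, in which deletion precedes induction. Put dams on vitamin A-free diet at embryonic day 14 and keep their offspring on it, watching their health. Inject both genotypes at four weeks with 2 mg tamoxifen intraperitoneally on three consecutive days. At five weeks, refeed with 14,000 IU/kg vitamin A, holding some of each genotype depleted. Collect a week later.

Check that depleted staining is low and refed controls match continuously supplemented animals. Subtract each genotype's depleted value from its refed value. Knockout induction divided by control induction is the share left to explain.

If that share is near zero, skip the cross for induction, although maintenance could still involve other receptors. If it is substantial despite verified deletion, choose whichever candidate those vessels express more strongly.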